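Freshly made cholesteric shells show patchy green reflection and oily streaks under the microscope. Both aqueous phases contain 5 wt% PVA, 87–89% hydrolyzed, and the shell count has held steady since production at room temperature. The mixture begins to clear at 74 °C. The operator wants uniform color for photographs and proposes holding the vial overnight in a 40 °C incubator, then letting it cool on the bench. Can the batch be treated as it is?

Yes. Keep the present PVA and anneal the batch.

Heating calls for a different grade when shells will become isotropic and then cool back into the cholesteric phase. At 5 wt%, 80–89% hydrolyzed PVA can let them burst within seconds of that return, so such programs need at least 98% hydrolysis inside and outside. Here the highest temperature is 34 K below the clearing onset. The shells stay cholesteric throughout, and the usual, more surface-active grade is appropriate. Its shift toward normal anchoring is also out of reach, since that begins only a few kelvin or less below clearing.

The likely cause of the patchiness is disorder left by flow during production. Time and gentle warmth let the helices align radially under the tangential anchoring that PVA provides. Proceed as follows.

1. Confirm that the incubator holds 40 °C, using a thermometer in a vial of water.
2. Photograph a small sample in reflection and between crossed polarizers, and count its intact shells to give yourself a baseline.
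3. Seal the sample and the main vial. Evaporation would concentrate the outer solution and draw water out of the shells.
4. Leave both in the incubator overnight without shaking, then let them cool on the bench. No special ramp is needed, because there is no phase transition on the way down.
5. Recount the sample and image it at the original temperature with the same illumination. Look for fewer streaks and an even central reflection spot on each shell.
6. If streaks remain, continue at 40 °C and inspect daily, as the time needed depends on the mixture and shell thickness. Take the final photographs once the texture stops improving.

Do not try to hurry the process by melting away the defects. Shells cooled from the isotropic phase develop an irregular fan texture that is very slow to heal.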